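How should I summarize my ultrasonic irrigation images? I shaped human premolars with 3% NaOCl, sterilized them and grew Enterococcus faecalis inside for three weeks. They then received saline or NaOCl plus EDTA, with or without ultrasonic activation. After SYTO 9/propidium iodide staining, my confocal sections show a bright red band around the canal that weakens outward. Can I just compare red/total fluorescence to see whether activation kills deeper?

**Best answer:** A band like that can develop through bacterial death, dentin erosion, or both. NaOCl, particularly alongside EDTA, leaves a porous matrix that can stain red-orange without any cells. Typically the dentin between tubules glows near the canal, while farther out only the walls do, ever more faintly. Your ratio may count all this as killing.

Because you shaped with NaOCl, even your saline group is suspect, and thiosulfate will not undo the damage. Prepare fresh roots using saline, then sonically activated 17% EDTA just long enough to open tubules, then ultrapure water.

Your NaOCl treatments may still inflate the ratio, so run uninfected premolars through each one, activation included. Match imaging settings, depths and root levels. This also tests the effect itself, which rests on one group's mostly descriptive evidence.

Zoom in and count bacterial signal inside tubules, excluding rings and matrix glow. Uninfected premolars should yield almost no "kill." If you cannot achieve that, report the fluorescence as confounded and compare treatments by culture.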